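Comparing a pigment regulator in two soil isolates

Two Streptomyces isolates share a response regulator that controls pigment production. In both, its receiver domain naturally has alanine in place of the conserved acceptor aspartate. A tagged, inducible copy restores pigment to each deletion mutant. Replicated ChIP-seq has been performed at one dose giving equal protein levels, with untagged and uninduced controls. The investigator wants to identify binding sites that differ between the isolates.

The first question is whether equal protein is a fair basis for comparison. For a conventional response regulator it may not be, because the phosphorylated fraction can vary about fivefold between strains and obscure sites in either one. Such proteins call for low and high induction in every strain, interpreted alongside measured phosphorylation. Experience with that effect is mixed across laboratories, so it should be checked for each regulator, for example in a kinase mutant.

This protein, however, lacks the aspartate that receives the phosphoryl group, and it functions without it. There is no phospho-aspartate fraction to differ, and the existing design is appropriate.

Call peaks with the same criteria in both isolates, such as enrichment above four and an irreproducible discovery rate below 0.05. Align corresponding regions and compare their enrichment individually, tabulating promoter and non-promoter sites separately. Reexamine apparent absences at a lower enrichment cutoff to catch near misses. For those that remain, look for missing genes or changed promoters, and consult the deletion mutants' transcriptomes before describing a bound gene as regulated.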